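Can keeping only clean data spoil an answer? When food bacteria are surveyed through the gyrB gene, some species yield mostly reads from a related gene, parE. Rejecting these as by-products shrinks those species in the profile. A quality rule becomes a bias whenever some groups fail it more often than others.

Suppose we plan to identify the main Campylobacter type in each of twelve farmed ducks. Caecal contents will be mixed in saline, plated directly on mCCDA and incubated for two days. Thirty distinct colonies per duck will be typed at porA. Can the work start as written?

"Distinct" is our quality rule, and merged growth is our rejected data. A type found mainly there would be understated, handing first place to another. Because this rejection happens at the bench, reanalysis cannot undo it.

With chicken caeca, unanimous picks establish neither dominance nor the scarcity of other types on the plate, probably because types grow differently. Suspect the same in ducks, and amend the plan.

1. Freeze an aliquot before plating.
2. After picking, sweep up all remaining growth.
3. Extract both, bead beating the aliquot, and sequence porA amplicons deeply.
4. Look for abundant sweep types absent from the picks. Fair picking misses a type of frequency p with probability (1 − p)^30.
5. Name the main type from the aliquot's reads.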